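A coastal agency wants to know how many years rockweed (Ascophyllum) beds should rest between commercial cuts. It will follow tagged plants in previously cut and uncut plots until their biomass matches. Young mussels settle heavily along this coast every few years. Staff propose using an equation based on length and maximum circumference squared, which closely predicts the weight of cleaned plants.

**1. How could this proposal produce the wrong resting period?**

Mussels bind shoots and add bulk to the bundle. A girth enlarged by 10% implies about 20% more weed, so fouled, cut plots could appear recovered too early. Freeing the shoots breaks them and sets back the recovery being timed. Neither effect shows in the equation's fit.

**2. What should staff do instead?**

They should leave the canopy undisturbed and measure length L and the circumference c of all shoots 2–3 cm above the holdfast, at a steady tape tension. About 200 plants from outside the plots, measured likewise and then cleaned and weighed, supply the fit ln(mass) = a + b ln(L × c). Bias-corrected masses, summed per unit area, give the recovery curves.

**3. What does the switch cost, and how certain is its benefit?**

Individual predictions become noisier, so recovery should be judged from whole plots. The case for switching comes from field observation, without measured rates of inflation or breakage. Staff should check repeatability and compare estimates with neighbouring harvested quadrats.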